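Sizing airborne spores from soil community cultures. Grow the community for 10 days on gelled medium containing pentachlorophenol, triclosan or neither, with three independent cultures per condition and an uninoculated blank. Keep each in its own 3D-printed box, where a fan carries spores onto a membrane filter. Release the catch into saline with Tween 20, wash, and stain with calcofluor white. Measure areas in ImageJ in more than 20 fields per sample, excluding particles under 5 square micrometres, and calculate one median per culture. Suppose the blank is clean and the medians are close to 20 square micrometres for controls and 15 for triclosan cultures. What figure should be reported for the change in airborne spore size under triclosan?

Let's ask what this sizing method needs. Calcofluor imaging works best on separate, pale cells with accessible wall polysaccharides, such as yeasts. Our mixed spores may include melanised ones that stain weakly, or chains that merge into one object. Tween helps disperse them, and stained outlines generally suffice for area. To create a difference of a quarter, missed or merged spores would have to be common and unequal between treatments, which nothing here indicates. Both medians also sit well above our cutoff.

We might also worry that the fan favours small, light spores. Our areas correspond to diameters of about 5.0 and 4.4 micrometres, and such particles settle at roughly a millimetre per second or less, far slower than fan-driven air moves. Transport should barely distinguish them. Species do differ in how readily they release spores, but that is part of what determines the airborne population, which is what we set out to measure.

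We should report a median projected area about 25% lower under triclosan, falling from 20 to 15 square micrometres among stained airborne particles of at least 5 square micrometres. That is about 13% in equivalent diameter. It could reflect a changed species mix as well as smaller spores within a species.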